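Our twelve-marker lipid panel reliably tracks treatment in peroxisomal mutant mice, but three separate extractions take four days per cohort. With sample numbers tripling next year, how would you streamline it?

I'd move to one extraction in a 96-well plate, read by LC-MS/MS, plus a batched total fatty acid assay, and reserve the full panel for a subset. First check your existing cohorts for redundancy. Choose the best marker or two from each affected pathway, then see whether they give the same treatment calls in cohorts you didn't use to choose them. That alone may eliminate an extraction.

Assuming your three preparations cover fatty acids, plasmalogens and bile acid intermediates, the biggest saving comes from avoiding hydrolysis and derivatization where you can. Intact plasmalogens can replace dimethyl acetals, and C27 bile acids can be measured directly. C26:0 lysophosphatidylcholine fits the same run, but it is a small pool with its own sources and turnover. After liver-directed correction, it can stay at untreated levels for months in plasma and liver while total hepatic C26:0 normalizes. This may vary with model and therapy, so let it replace total very long chain fatty acids only if it tracks them in your treated mice.

As a starting point, add 200 µL of methanol containing labeled internal standards to 20 µL of plasma or homogenate. Shake for ten minutes, spin at about 3,000 g for fifteen, and inject 2 to 5 µL onto a C8 or C18 column with a 10 to 15 minute gradient and polarity switching. If the more hydrophobic lipids recover poorly, try 1:1 butanol and methanol. Expect about two days per plate, including data review.

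Total very long chain fatty acids and total phytanic and pristanic acids are the likely holdouts because their esterified pools need hydrolysis. One preparation covers them all, so freeze a second aliquot and batch several cohorts together. If all twelve markers must stay exactly as they are, or you lack LC-MS/MS, keep the current chemistry and run the three preparations in parallel from one homogenate in racks of glass vials. A liquid handler is only worthwhile if pipetting remains the bottleneck.

Before switching, run 30 to 40 samples both ways, spanning wild-type, untreated, partly corrected and well corrected mice. Look for CVs below 15%, acceptable matrix effects and the same treatment conclusions, since substitute markers won't match in absolute concentration. Make enough single-use pooled QC aliquots now to cover every plate next year, so that you can distinguish assay drift from cohort differences.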